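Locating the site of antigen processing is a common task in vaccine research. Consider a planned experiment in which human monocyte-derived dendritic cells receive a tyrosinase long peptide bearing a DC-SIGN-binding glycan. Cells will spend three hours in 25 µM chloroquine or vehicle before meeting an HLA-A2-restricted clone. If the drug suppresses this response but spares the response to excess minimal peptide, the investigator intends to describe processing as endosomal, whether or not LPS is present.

The control peptide is supplied in excess. It therefore demonstrates T cell recognition without showing that MHC-I is unchanged. At this exposure, chloroquine can lower HLA-A2 while the peptide response remains normal, although the evidence is sparse. Saturation may hide a meaningful shortage, or the loss may be harmless.

Stain parallel drug and vehicle cultures for HLA-A2 and viability at the end of the pulse. When both are preserved along with the peptide response, inhibition can reasonably be ascribed to processing. When HLA-A2 falls, the first thing to try is a subsaturating peptide dose giving the same response as untreated antigen. Resistance of that response to chloroquine favors processing, which should be confirmed independently. A decline permits only the description "drug-sensitive."

The claim about LPS needs its own experiment, because LPS can render DC-SIGN-targeted presentation sensitive to proteasome inhibition. Run the assay and stains with and without 100 ng/ml LPS added with antigen, including wells given 0.25 µM epoxomicin from 30 minutes beforehand. State a separate conclusion for each condition.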